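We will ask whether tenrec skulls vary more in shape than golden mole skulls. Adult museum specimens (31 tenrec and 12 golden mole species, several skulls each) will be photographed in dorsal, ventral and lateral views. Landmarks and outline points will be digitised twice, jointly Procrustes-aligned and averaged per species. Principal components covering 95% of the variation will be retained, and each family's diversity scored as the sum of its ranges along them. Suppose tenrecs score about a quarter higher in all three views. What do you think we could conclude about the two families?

A sum of ranges measures the outer limits of a cloud of species, and it works as a comparison when groups are sampled in similar numbers or rarefied to a common size. Each range depends on just two extreme species, and adding species can only maintain or widen it. Your groups, at 31 and 12, lack that balance.

We can estimate how much this matters. For draws from the same normal distribution, the expected range is about 3.26 standard deviations with 12 observations and about 4.11 with 31. The ratio is roughly 1.26, and it applies along each component, so summing does not remove it. Two families with identical underlying variance would thus give almost exactly your supposed result. Agreement among the three views offers little reassurance, because they share the same skulls and the same imbalance.

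That calculation does assume independent species in a roughly bell-shaped cloud. Your tenrecs probably include many similar Microgale, which would add less range than independent draws would. The true sampling advantage could therefore differ from 26%, and real diversity among the other genera could be present. This is a reason to resample your own data, and also a reason not to declare the families equal.

You could conclude that your 31 tenrecs span more shape space than your 12 golden moles, but not that tenrec skulls are more variable, since a quarter is about what species number alone would supply. I would repeatedly draw 12 tenrecs within the same principal component space, recalculate the sum of ranges, and see where the golden mole value falls in that distribution. Compare sums of variances too, as these are much less sensitive to sample size. I expect most or all of the gap to disappear, and only an excess that survives would support your hypothesis.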